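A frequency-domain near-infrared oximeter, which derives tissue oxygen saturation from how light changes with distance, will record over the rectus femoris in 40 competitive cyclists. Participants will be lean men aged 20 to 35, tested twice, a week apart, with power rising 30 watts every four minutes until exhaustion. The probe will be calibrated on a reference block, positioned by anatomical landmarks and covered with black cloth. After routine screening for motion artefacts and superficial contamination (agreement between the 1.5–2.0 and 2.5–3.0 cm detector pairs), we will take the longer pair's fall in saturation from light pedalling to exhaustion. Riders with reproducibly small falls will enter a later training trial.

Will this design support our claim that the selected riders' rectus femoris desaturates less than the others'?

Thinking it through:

A small fall in saturation could come from muscle that desaturates little, or from light that samples little muscle. Movement and stray light seem unlikely explanations, given the screening and black cloth. An early stop or a slightly misplaced probe could shrink one day's fall, but trained riders, anatomical landmarks and a second visit make those errors less likely to decide selection. Repetition cannot, however, remove anything that stays constant within a rider.

Skin is one such feature. Its pigment and blood attenuate light about equally at neighbouring detectors, so a measurement based on change with distance largely cancels them. Subcutaneous fat is thicker and does not cancel so neatly. At separations of 2.5 to 3.0 cm, we mostly sample the upper 1 to 1.5 cm. Even lean men can differ by several millimetres over the rectus femoris, and going from four to eight millimetres of covering tissue takes away much of our view of the muscle. Fat uses little oxygen and changes little with exercise, so identical muscle desaturation would look smaller under the thicker layer, and would do so again a week later.

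We might hope that agreement between the detector pairs excludes this. But the shorter pair samples even less deeply, and when fat dominates both, they can agree on a high, nearly steady saturation. Under thinner fat, the longer pair may reach substantially more muscle than the shorter one, producing disagreement. The screen could therefore pass the very riders whose readings are most diluted. Calibration on a uniform block cannot correct for that layering.

As it stands, the design will not support the claim, because we run a substantial risk of selecting riders for thicker thigh fat. We are confident about the direction of this bias, though less sure of its size in this group. We should measure skin and fat thickness by ultrasound at the probe site, then select only riders whose falls remain reproducibly small compared with others of similar thickness.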